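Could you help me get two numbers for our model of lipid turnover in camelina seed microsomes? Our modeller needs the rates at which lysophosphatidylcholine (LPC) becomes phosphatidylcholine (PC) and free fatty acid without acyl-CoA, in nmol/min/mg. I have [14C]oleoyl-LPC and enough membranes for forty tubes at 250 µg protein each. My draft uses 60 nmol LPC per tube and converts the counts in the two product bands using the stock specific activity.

Hold off on the 60 nmol until you have measured your membranes' own LPC. You would be adding 240 nmol/mg, while the pool in safflower microsomes, as a rough guide, is about 14 nmol/mg. Such an excess can switch the main product from PC to free fatty acid, and your model would inherit that bias.

1. Extract some microsomes and isolate LPC by TLC. Add an internal standard, prepare methyl esters and quantify them by gas chromatography. Multiply nmol/mg by 0.25 mg to obtain E.
2. Choose a dose, A, at or a little under E. If camelina resembles safflower, that means about 3 to 3.5 nmol. Use a higher specific activity if counts are scarce.
3. Sample over about 15 minutes at 30 °C. Include doses of 0.5, 1, 2 and 5 times E, because the shift is poorly documented and its threshold is unknown.
4. Run the plate halfway in chloroform/methanol/acetic acid/water (90:15:10:3). After drying, run it fully in heptane/diethyl ether/acetic acid (70:30:1).
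5. Sum the PC and diacylglycerol counts as T, and call the fatty acid counts H. New PC can pass quickly into diacylglycerol, probably by headgroup exchange, so your two bands could miss part of the transacylation.
6. Calculate S = stock specific activity × A/(A + E). Unlabelled membrane LPC dilutes your tracer, and overlooking it makes rates about twofold too low at this dose.
7. Estimate PC formed as T/(2S), since each molecule takes two acyl groups from LPC, and fatty acid as H/S. Divide the early linear slopes by 0.25 mg.
8. Digest the PC with phospholipase A2. Roughly even labelling supports transacylation, while about 90% at sn-1 points to leftover acyl-CoA. Also confirm that choline-labelled LPC gives PC and glycerophosphocholine, as phosphocholine would implicate phospholipase C.

Tell your modeller that these rates assume added and native LPC behave as one pool. They are neither maximal rates nor fluxes in living seeds.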